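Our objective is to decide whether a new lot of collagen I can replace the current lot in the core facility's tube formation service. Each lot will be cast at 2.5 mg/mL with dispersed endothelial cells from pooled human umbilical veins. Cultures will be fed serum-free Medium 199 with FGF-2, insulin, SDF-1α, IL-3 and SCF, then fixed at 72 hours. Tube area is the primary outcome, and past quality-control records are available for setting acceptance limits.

A lot comparison is informative only if the reference gels can form tubes. That would be in doubt with human dermal lymphatic endothelial cells, for which this feed produces few lumens and cords that look short-lived. Such cultures call for forskolin, IBMX, SB239063 and tubacin as soon as the matrix solidifies. Our cells come from veins, and these five factors support blood endothelial tubes, so the routine feed will be retained.

Before casting, we will set an acceptable range for the ratio of new-lot to current-lot tube area, using the facility's records. Both lots will be run on each plate from one cell suspension, with well positions randomized, and the experiment will be repeated on separate days.

An analyst unaware of lot identity will trace tubes in prespecified fields and verify lumens in CD31-stained confocal sections. Fields will be averaged by well, and wells by lot, giving one ratio per run. We will calculate the mean log ratio and its confidence interval, then transform back. The new lot will be accepted if the entire interval lies within the agreed range.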